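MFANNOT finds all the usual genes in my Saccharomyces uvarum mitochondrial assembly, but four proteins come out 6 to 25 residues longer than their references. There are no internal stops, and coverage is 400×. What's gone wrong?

Most likely MFANNOT has picked start codons upstream of the real ones. Yeast mitochondrial DNA is so AT-rich that in-frame ATA codons often occur just before a gene, and under translation table 3 MFANNOT accepts them as starts, although ATA isn't an established initiator in these genes. At 400× with intact frames, an assembly error is unlikely.

Align the four proteins with curated S. cerevisiae and S. uvarum sequences and see where the extra residues sit. If they're at the amino terminus and begin at ATA, rerun MFANNOT with table 4 (`-g 4`) and check that each gene now begins at an ATG that lines up with the reference start. Keep those coordinates, but translate the joined exons yourself with table 3, since table 4 misreads Saccharomyces CTN and ATA codons. Check that your references are full precursors too, since mature S. cerevisiae Cox2 lacks its first 15 residues.

If the extra residues are internal, particularly in Cox1 or Cob, suspect a misplaced splice boundary that leaves some intron in frame. Align a reference spliced CDS with your contig and adjust the junction. For group I introns, the upstream exon usually ends in T and the intron in G.

If they're at the carboxyl terminus, inspect the reads around the expected stop for a homopolymer indel, and correct the assembly only if the reads disagree with it. Var1 is a special case, as its length really does vary between strains.

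Where a start stays ambiguous, compare several Saccharomyces species, choose the conserved ATG, and note that it was inferred from homology.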